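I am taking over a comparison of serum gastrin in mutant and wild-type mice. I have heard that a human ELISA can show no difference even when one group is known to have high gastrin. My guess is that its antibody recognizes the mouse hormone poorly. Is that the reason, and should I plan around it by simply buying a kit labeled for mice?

My guess is plausible, but it has not been demonstrated. The reported failure involves a single kit. Poor sensitivity or specificity in mouse serum might explain it, but feeding or loss of gastrin during handling might also have narrowed the gap. Buying on the antibody theory could leave me no better off, and a mouse label would not excuse the new kit from testing.

What helps under either explanation is serum from animals that I know have high gastrin, collected just like my samples. I need about four Kcnq1 knockouts and four age-matched controls. I will fast every mouse overnight, keep blood cold from the draw through separation, and immediately freeze split aliquots at −80 °C. The plate will also carry one knockout serum halved repeatedly down to normal levels.

If I see about the expected separation and can resolve each halving, the kit stays. If not, I will disregard its null and try the spare aliquots in a mouse-validated radioimmunoassay. I am requesting the control mice before spending anything on another ELISA.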